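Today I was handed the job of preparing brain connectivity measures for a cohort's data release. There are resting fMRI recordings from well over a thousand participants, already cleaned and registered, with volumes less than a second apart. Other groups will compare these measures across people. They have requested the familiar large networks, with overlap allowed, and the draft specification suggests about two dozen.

No single time course describes a large network well, because its parts have activity of their own. With two dozen modes I would be pooling those signals and probably releasing edges that are partly spurious.

Fortunately, stochastic PROFUMO lets me ask for more without sacrificing the requested networks. At 100–150 modes, they persist beside overlapping finer ones, and connectivity tends to be sparser and much more comparable between individuals. I'll fit 25, 100 and 150, pair the maps one to one, and label the reference matches as primary. The remainder stay in as secondary modes.

Requesting 150 doesn't mean getting 150, though. Classic PROFUMO may leave about 40, and the stochastic version alone is no guarantee. I need modest, uniform smoothing, no subject-level SVD, and a tally of genuine modes at both group and subject level.

For edges, I'll use atanh of Tikhonov-regularised partial correlations, initially at 0.01. Agreement doesn't establish accuracy, so I'll select by cross-validated prediction of a reserved trait and test whether split halves identify people without the group prior.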